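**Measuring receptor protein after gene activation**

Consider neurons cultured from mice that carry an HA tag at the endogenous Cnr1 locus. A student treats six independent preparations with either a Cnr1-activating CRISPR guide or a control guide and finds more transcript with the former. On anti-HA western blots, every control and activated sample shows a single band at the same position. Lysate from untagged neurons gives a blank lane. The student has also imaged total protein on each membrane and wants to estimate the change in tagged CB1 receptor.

The customary approach is to measure the most prominent specific band, which can mislead when a gene yields several bands that respond differently. For example, when Cnr1 is activated in mouse neurons and blots are probed with the Immunogenes anti-CB1 antibody, a minor ~45 kDa band can strengthen roughly two- to fivefold while the major ~33 kDa band holds steady. Measuring the major band misses the response, and adding the two dilutes it. Loss of both in a knockout proves only that both require the gene. Laboratories have had mixed results with this pattern, so anyone who sees multiple bands should test each in their own samples.

The student's blots, however, show a single band in both conditions, and the untagged lane establishes its specificity. No second band is present to be overlooked or to dilute the signal. The standard procedure therefore applies.

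1. Prepare twofold serial dilutions of an activated lysate, extending below the control signal. Find the range over which both the HA band and the total-protein stain are proportional to the amount loaded.
2. Load equal amounts of protein within that range, placing control and activated samples on the same membrane.
3. Capture an unsaturated image, measure the band in each lane, and subtract nearby background.
4. Divide each band signal by the total-protein signal from its lane.
5. Calculate fold change as that normalized value divided by the mean normalized control value on the same membrane.
6. Average any repeated lanes, then compare conditions using independent preparations as the replicates. Show every preparation and give a confidence interval.
7. Check that protein and transcript move in the same direction, without requiring equal fold changes.

The result describes the abundance of tagged receptor. A claim that signaling has also increased requires a functional assay, such as measuring how strongly an agonist suppresses synaptic transmission.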